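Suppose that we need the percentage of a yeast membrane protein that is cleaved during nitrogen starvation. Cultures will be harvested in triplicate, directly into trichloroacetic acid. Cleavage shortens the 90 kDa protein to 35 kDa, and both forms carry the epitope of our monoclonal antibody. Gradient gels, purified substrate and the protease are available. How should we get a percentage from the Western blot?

Cleavage during extraction is the usual concern, but harvesting into acid stops proteases promptly. The harder matter is that a percentage adds together signals from two different molecules. Whenever a detector responds more strongly to one species, that species claims too much of the total.

Here the detector is the antibody. If it favours the 90 kDa form, extensive processing will look slight, and if it favours the fragment, the reverse. Such preferences occur, for unknown reasons, among fragments of the muscle protein junctophilin-2. For our protein they are only a suspicion.

A shared epitope does not guarantee equal signal per molecule, even after denaturation, so compare the blot with a measurement that needs no antibody. Digest purified substrate with tenfold steps of protease, and run dilutions for both Coomassie staining and blotting, within their linear ranges. For each form, divide stain intensity by calculated mass to estimate relative moles, n. Divide blot intensity by n to obtain its response, r. Check these approximate factors by spiking digest into denatured yeast extract. Then divide each experimental intensity I by its own factor, and report 100 × (I/r)/Σ(I/r).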